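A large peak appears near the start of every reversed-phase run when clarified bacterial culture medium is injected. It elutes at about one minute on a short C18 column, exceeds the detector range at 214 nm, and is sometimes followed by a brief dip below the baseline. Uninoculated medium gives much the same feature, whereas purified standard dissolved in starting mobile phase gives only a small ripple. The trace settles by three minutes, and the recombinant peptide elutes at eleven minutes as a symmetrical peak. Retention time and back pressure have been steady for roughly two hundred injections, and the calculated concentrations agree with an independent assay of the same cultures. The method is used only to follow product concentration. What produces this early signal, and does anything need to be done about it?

This is the solvent front, made up of medium components that the column doesn't retain, and nothing needs to be done about it.

Salts, amino acids, organic acids and the polar parts of any yeast extract or tryptone pass straight through C18 and emerge together at the void time. Many absorb at 214 nm, and they are far more abundant than your product, so the signal goes off scale. This doesn't harm the detector. The dip appears because the injected liquid differs from the mobile phase in refractive index and composition, which briefly disturbs the background absorbance.

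Your own observations cover the checks that matter:

- Uninoculated medium gives the same feature and the standard doesn't, so it comes from the medium.
- The baseline recovers eight minutes before the peptide elutes, so integration is unaffected.
- The peak is symmetrical and agrees with an independent assay, so there is no sign that product is escaping in the front.
- Retention and pressure are steady after two hundred injections, so the column is coping well.

For convenience, inhibit integration for the first three minutes and scale the display to the product peak. Keep clarifying samples as you do now, and include a medium blank and a check standard in each sequence. If you ever move the method to LC-MS, divert those first minutes to waste to keep salts out of the source.

Extra sample cleanup would only add work and risk losing peptide, so carry on with the method as it is.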